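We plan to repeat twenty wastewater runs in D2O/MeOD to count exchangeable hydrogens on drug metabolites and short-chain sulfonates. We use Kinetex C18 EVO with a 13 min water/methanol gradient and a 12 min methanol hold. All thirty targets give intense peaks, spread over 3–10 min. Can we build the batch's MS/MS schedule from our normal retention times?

The usual concern is weaker ionisation, but intense peaks can afford the typical loss of about half.

Carrying times across a solvent change does deserve thought when a method ends isocratically, since a hold can reveal differences that a steep gradient probably masks. In D2O/MeOD, surfactants with a polar head and long apolar tail can arrive up to about 10 min early, by an unknown mechanism. That behaviour, however, belongs to compounds that normally elute during the hold. Your last target is out three minutes before it begins, and peaks within a fast gradient typically move by only tenths of a minute.

So yes, use your normal times. Start with ±0.4 min, adjust with your routine standards, and put the calculated deuterated precursors on an inclusion list. Then run all twenty on that schedule.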